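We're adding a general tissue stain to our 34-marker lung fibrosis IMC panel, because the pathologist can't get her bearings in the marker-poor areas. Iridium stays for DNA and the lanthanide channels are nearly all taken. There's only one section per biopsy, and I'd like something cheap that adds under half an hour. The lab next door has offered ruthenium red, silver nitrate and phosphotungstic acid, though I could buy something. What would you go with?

I'd buy ruthenium tetroxide, an established IMC counterstain that shows general architecture at masses 96 to 104, clear of your lanthanides and iridium.

After antibodies and iridium, apply a fresh 0.0005% solution for about three minutes, rinse in ultrapure water and air dry. Buy the 0.5% aqueous stock and use a fume hood, as it's a volatile, toxic oxidizer.

Of the free offers:

- Ruthenium red is worth trying if you lack a hood, though it favors acidic matrix and mucins and needs titrating.
- Phosphotungstic acid binds collagen, but it is strongly acidic and risks excessive detector signal.
- Silver nitrate precipitates with buffer chloride and, even when dilute, can form flakes with iridium that mimic nuclei in your DNA channels, so skip it.

Test on spare fibrotic lung first, comparing marker intensities and the nuclear pattern with and without counterstain. Your pathologist may find a pseudo-H&E rendering easiest to read.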